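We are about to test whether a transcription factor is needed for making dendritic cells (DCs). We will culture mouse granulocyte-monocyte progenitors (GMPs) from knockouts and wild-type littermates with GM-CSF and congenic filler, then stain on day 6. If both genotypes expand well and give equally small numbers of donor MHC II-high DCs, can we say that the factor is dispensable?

Not from that comparison, because it stops at a conventional time that may precede the response. Two samples will agree if neither has properly started, however differently they would finish. Bare and coated bone ceramics, for instance, can look equally gentle to red blood cells after an hour, yet differ greatly in the damage done by the next day.

Your wild-type GMPs will have made few of their DCs by day 6. Even a knockout that abolished the later wave could match them, and you would dismiss a gene that matters.

The usual harvest suits monocyte-dendritic cell progenitors, whose DCs peak by about day 7. GMP-derived DCs peak after the second week, apparently having several stages to pass through. Run both genotypes for three weeks, refreshing half the GM-CSF medium twice weekly. Count donor DCs on days 7, 14, 17 and 21, and judge the knockout once the wild type has produced its late, mainly CD32b-positive wave.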